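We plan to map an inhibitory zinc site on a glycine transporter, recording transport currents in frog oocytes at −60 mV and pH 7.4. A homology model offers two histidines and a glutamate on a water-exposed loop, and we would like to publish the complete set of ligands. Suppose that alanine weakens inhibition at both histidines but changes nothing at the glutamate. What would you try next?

Your third contact would then rest on a prediction alone, with the deletion test against it. People in that position often keep changing the same spot until something moves. The difficulty is that each replacement introduces fresh chemistry, and an activity measurement can respond to that chemistry whether or not the original group touched anything.

For you, that would mean trying lysine or cysteine, seeing the IC50 move a few fold, and publishing a glutamate that the model may have misplaced. Lysine can act from afar, and cysteine can give zinc a new partner. D206 of the related dopamine transporter is probably a false ligand of this sort, responsive to both substitutions yet indifferent to alanine. Results there vary among labs, and for your protein this is only a suspicion to test.

I would go back to the model first. Locate the glutamate in each conformation, list the other possible ligands near the histidines, and mutate those. For mutants with adequate surface expression and current, titrate zinc from submicromolar to millimolar. Include wild type and, to define background, a mutant that has lost high-affinity inhibition. Extract both potency and the fraction inhibited, since they can move separately.

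A series with aspartate, lysine and cysteine is still useful, because silence throughout would strengthen the case for dropping the glutamate. Modest shifts, however, would not reinstate it. Sites sometimes manage with one ligand missing, so describe it as unnecessary for inhibition, with its contact in doubt, and seek a zinc-bound structure before calling the set complete.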